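## When secreted product vanishes

In yeast fermentations that rely on ammonia pH control for nitrogen, an empty harvest may mean that the protein was made and then destroyed. In Pichia pastoris KM71H (MutS) secreting the malaria antigen AMA1 without added ammonium chloride, proteolysis can start suddenly and remove all product from the supernatant. Sampling only at harvest would make this look like poor expression.

In a process with roughly one-fifth basal salts and 5 g/L ammonium chloride from the start, product survives to harvest, although about half of the purified protein is still clipped at specific sites. The supplement is a likely but not established reason for the difference, since trace metals, biomass and induction conditions may also contribute.

## Why ammonium chloride might help

Diluted basal salts start with less ammonium, because less ammonia is needed to neutralize their phosphoric acid. One possible explanation is that ammonium runs short despite pH control, and starved cells release proteases. Alternatively, the supplement may act simply by raising ionic strength.

## Checking for loss and preventing it

In an unsupplemented pilot, sample every few hours for ammonium and a reducing gel. A band that appears and then vanishes indicates degradation. Ammonium depletion before the loss supports nitrogen shortage, while loss with ample ammonium points elsewhere.

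If product disappears, try 5 g/L ammonium chloride in the starting medium first. Run it beside an unsupplemented culture and one with equimolar sodium chloride (5.5 g/L) to settle whether it helps. The test counts only if the unsupplemented culture loses product again. Rescue by ammonium chloride alone then implicates ammonium, rescue by both suggests a salt effect, and no rescue suggests another cause.

For AMA1, copy the whole working process before varying its parts. It combines the supplemented one-fifth salts with EDTA and reduced copper and cobalt, at pH 6 and 30°C. Induce at an OD600 of 220 to 240, allow 4 to 6 hours of adaptation, then hold methanol near 0.07% v/v for 12 to 16 hours.

## Deciding whether to supplement

Don't assume that every low-salt process needs the supplement, or that it will always be enough. Check first with unrelated proteins, other strains, denser cultures, longer inductions, and full-strength or complex media.

If repeated unsupplemented runs accumulate intact product through harvest, keep using ammonia alone. If product appears and then vanishes, test ammonium chloride from the start, and keep it if it preserves more intact protein.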